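Identical test conditions can treat candidates unequally, because each has its own range in which it performs best.

Some sensors use DNA strands that change shape on binding a target. A good strand can give no signal at one temperature although it still binds, probably because temperature alters its starting shape. A screen at that temperature rejects it.

Similarly, mycobacteria depleted of the protein quality-control factor ClpC1 outgrow another depleted strain in sealed broth, yet trail it on standard plates in air, probably through iron-driven oxidative damage. In both cases, the ranking belongs partly to the test.

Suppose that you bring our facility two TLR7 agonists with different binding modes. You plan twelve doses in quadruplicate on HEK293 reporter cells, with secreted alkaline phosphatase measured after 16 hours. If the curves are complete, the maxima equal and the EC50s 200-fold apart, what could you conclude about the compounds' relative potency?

Your two compounds, like the strands and strains, would meet just one value of a condition that may affect them differently. Here it is incubation time. The phosphatase accumulates, so early readings should favour a faster agonist and late ones a slower agonist. Tidy curves cannot expose this, and you could claim 200-fold only at 16 hours.

Among STING agonists, readout time can change a potency ratio by tens of times, for reasons still unknown. For your receptor this is a suspicion, which we recommend testing. Run full curves at about 8, 16 and 24 hours, with dilutions allowing a hundredfold shift. Compare onset using an upstream marker, such as p65 phosphorylation, at each compound's 16-hour EC80. If the ratio holds across independent experiments, quote it for that window. If it moves, quote each value with its time.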